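Does the same ingredient name guarantee the same result?

Arteries from rats euthanised with one brand of pentobarbital can barely respond to fluid flow, while another brand at the same dose leaves the response intact. Differences in the additives may be responsible, although this is unproven.

Likewise, fluid from blood cells treated with the protein alpha-1-antitrypsin dampens an inflammatory signal with only some commercial preparations, probably those whose purification frees a reactive sulfur group. In both cases, matching the dose fails to match the product.

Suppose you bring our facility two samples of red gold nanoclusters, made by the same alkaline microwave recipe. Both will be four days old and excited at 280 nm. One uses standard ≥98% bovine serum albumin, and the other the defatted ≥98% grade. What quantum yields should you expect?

Here too, one name covers two processing histories, which can leave different substances behind. Your grades are the two brands, and bound fatty acid is what varies. You might expect a tie, or a win for the cleaner protein, but expect both near 6%, with the defatted sample slightly lower. That direction is particular to these clusters: fatty acids brighten them, probably by providing more rigid or less polar surroundings.

We recommend ≥98% albumin that has not been defatted for use as supplied. For the highest yield, give defatted albumin six equivalents of palmitic acid (62 µL of 15 mg/mL in ethanol per 40 mg of protein). This adds about a quarter, even immediately after synthesis.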